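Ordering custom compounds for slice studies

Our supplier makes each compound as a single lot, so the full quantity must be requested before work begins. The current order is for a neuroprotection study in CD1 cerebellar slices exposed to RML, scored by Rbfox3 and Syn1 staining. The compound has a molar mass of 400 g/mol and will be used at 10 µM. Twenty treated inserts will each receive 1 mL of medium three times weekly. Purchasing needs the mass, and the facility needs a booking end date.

Most people would double the six weeks used for overexpressing slices and order for twelve. The compound would then run out about two months before there was measurable damage to prevent.

1. Set the duration first, because both requests depend on it. Wild-type slices can follow roughly the live animal's timetable, with RML load levelling off around week 11 and neuronal loss detectable from about week 20. Good cultures survive to day 168, so book at least 24 weeks.

2. Allocate two treated inserts to each of days 28, 56, 84 and 112, and six each to days 140 and 168. Day 168 is primary, since damage comes late. Match these with untreated infected and mock inserts.

3. Add up the dosed medium at 3 mL per insert per week. This gives 2 × (12 + 24 + 36 + 48) + 6 × (60 + 72) = 1,032 mL.

4. Convert to mass. At 4 mg per litre, you need about 4.1 mg, or 5 mg with 20% overage. Order 10 mg to cover a backup batch, because poor cultures can die midway.

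5. Check the booking against untreated infected slices. Fit log10 RT-QuIC seeding activity to y = M/(1 + exp(−k(t − h))), where t is time, M the maximum, k the rate constant and h the midpoint. Take h + ln(19)/k as the plateau date, cross-check with protease-resistant prion protein, and provisionally add nine to ten weeks. Extend the booking if this falls after day 168.

6. Release the space only after the late harvests. Average stained area over three granule layer fields per slice, and require loss in untreated infected slices against age-matched mocks before judging protection. Neither overlap on days 84–112 nor quiet glial markers justify stopping.

These timings have limited support and apply to this mouse, strain and region. Reduce the order only if your own pilot shows earlier loss.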